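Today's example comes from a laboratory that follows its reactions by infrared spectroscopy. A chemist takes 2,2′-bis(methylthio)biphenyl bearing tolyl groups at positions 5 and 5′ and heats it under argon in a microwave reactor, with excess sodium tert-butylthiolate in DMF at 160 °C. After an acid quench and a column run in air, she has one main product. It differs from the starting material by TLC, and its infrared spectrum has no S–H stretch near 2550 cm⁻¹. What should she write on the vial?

Most of you would write "cyclic disulfide," reasoning that the dithiol formed and air oxidized it. But you would be assuming that both sulfurs are still there. In hot thiolate, this kind of biaryl can shed one and close to a dibenzothiophene, which has no S–H stretch either. That should be her leading candidate, although the precedent is narrow and she must test it.

So count sulfurs before you discuss oxidation. Take a high-resolution mass spectrum with soft ionization, and subtract the product's neutral mass from that of the precursor. A loss of 28.031 means dithiol, 30.047 means disulfide, and 62.019 means dibenzothiophene. If sulfur might have been lost inside the spectrometer, get a sulfur analysis of the solid.

While you wait, run a proton NMR spectrum and find the narrowly split signal from the protons next to the biaryl bond. Ring closure flattens the molecule and puts them in a deshielded bay, usually beyond δ 8 in CDCl₃. A similarly substituted disulfide is twisted and should resonate further upfield. Label the vial once you have the formula.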